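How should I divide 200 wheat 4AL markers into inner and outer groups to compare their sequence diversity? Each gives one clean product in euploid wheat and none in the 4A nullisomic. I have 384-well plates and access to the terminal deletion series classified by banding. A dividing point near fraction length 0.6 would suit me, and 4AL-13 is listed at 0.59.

**Best answer:** The usual fear in wheat is amplification from related chromosomes, but your blank nullisomic disposes of that.

I would ask instead how well you know the stock that draws the boundary. Established lines carry oddities unrelated to their advertised use, and these get read as findings. One fly stock used to switch on transgenes in glia can itself stall the dismantling of nerve-muscle junctions, for unknown reasons, and the transgene gets the credit.

Here, marker position would get the credit for a peculiarity of 4AL-13. That line keeps a subtelomeric fragment invisible to banding, so sorting on it alone puts some outer loci in your inner group and could blur a real diversity difference.

Run it beside at least two independent, less deleted lines, including one broken just past it. Admit a marker to the inner group only when all are positive. Retest isolated exceptions, and give markers sharing one exception their own bin, placed by the other lines. Finally, order the lines so their marker sets nest as well as possible, even where this contradicts the listed fraction lengths.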